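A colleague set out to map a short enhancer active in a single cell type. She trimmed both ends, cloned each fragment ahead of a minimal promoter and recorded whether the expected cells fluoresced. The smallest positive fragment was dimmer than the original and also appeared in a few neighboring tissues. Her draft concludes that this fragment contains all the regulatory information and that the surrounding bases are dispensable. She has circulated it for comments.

Replace the flanks at constant length before calling them dispensable. A core can work when cut out and yet fail entirely between mutated flanks, because the two constructs differ in spacing and junctions. Here, trimming also changed the pattern, so the remaining target signal may reflect broad activity that is controlled differently in the intact enhancer.

Take the shortest fully specific fragment as the control. Make six variants by deleting or substituting the left flank, the right flank or both, and score the target separately from other tissues.

Should a substitution turn the reporter off, do not write it off as a newly created repressor site, especially if each side does so independently. Try a different replacement and intermediate native truncations, and examine several independent lines with a transformation marker alongside the control.

Such disagreement has been documented too narrowly to say how likely it is here, and reporters may differ from the endogenous locus. For now, the draft can say that the isolated core is sufficient for weaker, broader expression that includes the target.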